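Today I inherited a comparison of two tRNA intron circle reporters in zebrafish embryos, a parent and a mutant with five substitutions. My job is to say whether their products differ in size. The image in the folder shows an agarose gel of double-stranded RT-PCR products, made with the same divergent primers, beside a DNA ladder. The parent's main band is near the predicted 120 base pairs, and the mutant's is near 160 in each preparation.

Ordinarily I would read size from the ladder, which can mislead with intact RNA circles because substitutions may change the shape they retain in urea. These lanes, however, contain linear duplex DNA. The RNA's folding and modifications do not carry over into its mobility, so ordinary sizing applies.

I will plot log marker length against migration distance, interpolate both bands, and report that the mutant amplicon is roughly 40 base pairs longer. Then I will sequence both products to learn which bases were added and whether they lie at the junction.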